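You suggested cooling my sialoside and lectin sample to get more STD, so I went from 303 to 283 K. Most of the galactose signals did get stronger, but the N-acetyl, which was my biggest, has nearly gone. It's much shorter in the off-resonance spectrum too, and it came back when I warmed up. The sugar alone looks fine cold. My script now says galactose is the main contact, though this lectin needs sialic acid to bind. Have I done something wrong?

No, you haven't, and my suggestion should have come with a warning. Cooling slows exchange, which has most likely broadened the N-acetyl signal. That methyl often sits against an aromatic ring and shifts greatly on binding, so it broadens before the galactose does. The shorter off-resonance peak, recovery on warming and normal free sugar all fit. Your script is mistaking lost signal for lost contact.

For the next run:

1. Overlay your existing off-resonance spectra on the free sugar at each temperature, comparing every peak's width and height. A wider N-acetyl at 283 K, only with lectin present, would support this.
2. Map at 303 K if the lines are sharp there, adding scans for the weak galactose signals. You could try 298 K if the methyl stays sharp.
3. If you need the cold, shorten or remove the spin-lock filter, which suppresses broad peaks, and subtract a lectin-only STD spectrum. Raising the ligand excess two- to fourfold should also narrow the methyl.
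4. Once the lines are sharp, record saturation times from 0.5 to 4 s and compare initial slopes, dividing each STD integral by its own off-resonance integral.

Have the script flag broadened peaks as "unmeasurable" and skip the percentage map for that dataset, since losing your biggest signal inflates every other percentage. Read the 283 K data qualitatively: the selective broadening suggests the sialic acid is still involved, and the galactose STD suggests it touches the protein too. The cold data don't make galactose the main contact.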